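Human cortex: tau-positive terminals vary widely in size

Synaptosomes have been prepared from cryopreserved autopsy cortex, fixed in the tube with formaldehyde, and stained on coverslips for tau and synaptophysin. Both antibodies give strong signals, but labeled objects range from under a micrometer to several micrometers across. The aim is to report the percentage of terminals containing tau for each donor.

Formaldehyde makes suspended synaptosomes clump, including human ones, probably because its reversible reactions cannot be fully quenched. Chilling, shorter exposure and glycine do not prevent this. One tau-bearing particle can make a whole clump score positive, and size filters miss doublets while potentially biasing the sample.

To correct this, start from unfixed material.

1. Resuspend in ice-cold PBS without Tris and pass once through a 27-gauge needle. Limit pelleting and delays, which themselves cause aggregation.
2. Add the crosslinker EGS to 2–2.5 mM from fresh stock in dry DMSO, and leave for 10 minutes.
3. Stop with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
4. Rest the suspension on polylysine glass for an hour. Opposite charges hold the particles without spinning.
5. Rinse, permeabilize and stain. Include a VGLUT1/VGAT coverslip, where double labeling warns of remaining aggregates.

The evidence that EGS improves dispersion is qualitative and comes from mice. Confirm that your fixed and unfixed samples have similar brightfield sizes at equal loading, and validate your tau antibody.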